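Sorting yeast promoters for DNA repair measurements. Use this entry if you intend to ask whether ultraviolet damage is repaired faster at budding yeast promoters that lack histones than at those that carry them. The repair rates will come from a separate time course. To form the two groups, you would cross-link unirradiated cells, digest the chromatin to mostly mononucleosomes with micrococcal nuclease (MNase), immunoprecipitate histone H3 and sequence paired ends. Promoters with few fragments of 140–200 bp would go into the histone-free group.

Add a very light digest and examine its short fragments before forming the groups. In cross-linked budding yeast, many apparently empty promoters yield histone-associated DNA shorter than 140 bp after light digestion. The plan above would count them as histone-free, mixing both kinds of promoter in one group.

1. Prepare at least two digests, tenfold or more apart in MNase, with one very light. The short-fragment signal fades as digestion proceeds. Two levels give nearly the same relative scores as four, and spike-ins are unnecessary.

2. Immunoprecipitate H3 or H4 from each, because this ties the fragments to histones. Do not substitute an H3K4me3 antibody, which misses the signal in yeast.

3. Retain short DNA during library preparation and sequence paired ends, so that every fragment has a known length.

4. Calculate fragments per nucleosome as fragment count × 170 bp / mappable genome size. Aim well above 240 overall and 1.3 for light-digest short fragments, since those depths still lose half or more of callable positions. For 12 Mb, they correspond to about 17 million and 92,000 fragments.

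5. Divide each library into fragments under 140 bp and fragments of 140–200 bp. Confirm that the boundary lies just below your nucleosome peak, so that ordinary nucleosomes stay out of the short class.

6. Scale each class to its own total as counts per million. Pooling lets the abundant nucleosomal fragments swamp the short ones.

7. Plot both classes around transcription start sites for the lightest and heaviest digests. Look for a light-digest short-fragment peak inside the nucleosomal trough. If depth is low, sequence more before judging.

Whether such peaks represent fragile nucleosomes or smaller particles is unsettled, so describe them as histone-associated DNA. Give promoters with a peak their own group in the repair comparison. If an ample light digest shows no peaks, keep the original two groups.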